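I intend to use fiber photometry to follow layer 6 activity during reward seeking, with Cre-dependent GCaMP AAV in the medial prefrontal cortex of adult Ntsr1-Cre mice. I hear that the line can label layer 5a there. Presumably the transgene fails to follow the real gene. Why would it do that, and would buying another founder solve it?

Transgene infidelity is only a candidate; the gene itself might mark different cells there. Labs also see different things: accumbens-projecting layer 5a without layer 6 (GN220), or mostly corticothalamic layer 6 (reportedly GN209). That hints at a founder effect without establishing one.

Photometry sums light from nearby labeled cells, so either population produces a trace, and only anatomy identifies its source. Confirm your founder, immunostain the sensor and layer markers, and examine accumbens and thalamus. Record if layer 6 and thalamic labeling dominate. If layer 6 is missing, change to FoxP2-Cre and repeat the histology.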